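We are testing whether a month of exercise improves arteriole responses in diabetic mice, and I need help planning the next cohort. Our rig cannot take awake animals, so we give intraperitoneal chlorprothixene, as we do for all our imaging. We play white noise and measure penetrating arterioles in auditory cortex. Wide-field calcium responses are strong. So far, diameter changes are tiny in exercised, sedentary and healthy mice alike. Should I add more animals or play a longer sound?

Change the drug first. Chlorprothixene can nearly abolish arteriolar dilation while calcium responses look healthy, so neither extra mice nor longer sounds will fix this. Omit it completely, induce briefly, and maintain every group on about 1% isoflurane. Expect preserved or larger dilation with a later peak, and set your measurement window from anaesthetised pilots. Avoid exceeding roughly 1.5%, where responses reportedly weaken. Published support is limited and mixed, so pilot both healthy and diabetic mice, confirming that healthy animals dilate well beyond silent-trial fluctuations before you judge the exercise.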